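Test partial phosphosite mutants alongside the full mutant

Changing every serine in a phosphorylated cluster to alanine can hide a defect that a partial mutant reveals. It is therefore unsafe to read a normal full mutant as showing that phosphorylation is dispensable. In the yeast ribosome assembly factor Ltv1, replacing three serines impairs growth, release from pre-40S particles and rRNA processing, whereas replacing all six leaves these normal.

Compare partial mutants with the full alanine mutant, wild type and a deletion. Make several different combinations within the cluster, because their effects differ. In Ltv1, S336A/S339A/S342A exposes a strong defect that the full mutant misses entirely. Also make the glutamate counterpart of the most defective subset, an imperfect phosphomimetic that in Ltv1 supports almost normal growth.

Score release as well as growth. For Ltv1, a workable approach is to assess growth after 3 days at 23 °C, immunoblot 7–45% sucrose gradients for retention in 40S fractions, and probe RNA for 20S precursor accumulation.

A possible explanation for the masking is that the extra substitutions loosen binding, letting the protein leave without phosphorylation. Alternatively, they may alter local structure so that residual phosphorylation elsewhere suffices. Partial mutants expose the defect either way.

To check for bypass, ask whether the full mutant removes the need for the kinase: for Ltv1 and its kinase Hrr25, put wild type, the full mutant or empty vector into an hrr25Δ ltv1Δ shuffle strain and select against the HRR25 plasmid on 5-FOA. Survival with only the full mutant and empty vector supports bypass, whereas survival with only empty vector argues against it.

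This masking is established for one six-serine cluster in Saccharomyces cerevisiae Ltv1, with and without overexpression. It does not extend to site mapping in vitro, where Hrr25 phosphorylates the triple mutant less than wild type and the full mutant less still. Other proteins, including human LTV1, other kinases and other non-phosphorylatable replacements are untested, so treat a normal full mutant there as inconclusive.

By default, build several partial mutants in the same round as the full mutant, and judge the cluster from the whole panel.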